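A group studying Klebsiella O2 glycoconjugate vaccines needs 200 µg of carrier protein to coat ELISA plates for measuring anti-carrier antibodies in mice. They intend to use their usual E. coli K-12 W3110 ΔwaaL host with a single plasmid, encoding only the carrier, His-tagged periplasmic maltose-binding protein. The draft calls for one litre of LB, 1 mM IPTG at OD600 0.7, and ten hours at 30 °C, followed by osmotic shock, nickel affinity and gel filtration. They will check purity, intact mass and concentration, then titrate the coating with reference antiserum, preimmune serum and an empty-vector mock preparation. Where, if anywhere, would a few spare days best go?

The host is normally used for glycoconjugate work, so its first possible side effect is putting sugar on a protein meant to detect only anti-carrier antibodies. Deleting waaL prevents transfer of lipid-linked glycans to the lipopolysaccharide core, but does not attach them to protein. That requires an oligosaccharyltransferase, and the single plasmid supplies neither this enzyme nor the O2 biosynthetic genes. The carrier should therefore bear no O2 antigen.

IPTG at 1 mM for ten hours drives expression but may also saturate secretion, leaving precursor in the cytoplasm or causing leakage into the medium. Maltose-binding protein, however, is a native, highly soluble periplasmic protein, and a litre ordinarily yields milligrams. Even heavy losses should leave 200 µg. Any retained signal peptide or clipping would appear in the intact mass. Chromosomal maltose-binding protein lacks the tag and should largely pass through the nickel column.

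Osmotic shock commonly introduces EDTA, which can strip nickel and also releases lipopolysaccharide. Most EDTA leaves with the sucrose supernatant, and the yield margin makes modest loss of column capacity tolerable. Residual lipopolysaccharide and nickel-binding host proteins matter more, because mice given an E. coli-derived vaccine may recognize them. Gel filtration reduces these contaminants, the purity check reveals substantial protein carryover, and the empty-vector preparation tests for reactivity against host material. Preimmune serum covers pre-existing binding. Gel filtration also removes imidazole that could disturb the concentration measurement.

The His tag could be recognized if it is also on the immunogen, but it is then part of the carrier being assessed. Adsorption to polystyrene may mask or unfold some epitopes, and the planned titration with reference antiserum shows whether enough remain for a useful assay.

Each plausible side effect is thus excluded by the genetics, absorbed by the excess yield or covered by an existing control. The preparation should proceed as drafted, and the spare days can go to other work.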